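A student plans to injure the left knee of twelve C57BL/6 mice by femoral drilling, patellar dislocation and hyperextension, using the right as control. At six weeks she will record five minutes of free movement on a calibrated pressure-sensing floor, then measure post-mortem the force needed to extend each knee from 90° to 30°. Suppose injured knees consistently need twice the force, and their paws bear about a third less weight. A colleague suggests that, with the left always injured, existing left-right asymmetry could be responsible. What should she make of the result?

Let's trace each number back and see where left and right could differ without injury. Body weight passes through four paws into the floor. Load missing from the left hind paw moves to the others, so the right may carry extra and enlarge the contrast. Could the floor create the gap? It is calibrated, and a freely turning mouse puts both paws on the same sensors. Natural asymmetry is probably a few percent, as a rough estimate, and individual paw preferences would not make twelve mice unload the same hind limb by a third.

Now we follow the pulling force from the gauge through the tibia into capsule, ligaments and muscle, with a little lost to friction. Mounting mirror-image limbs could alter the lever arm, but doubling the reading would require something like halving that arm on one side every time, which would be obvious. Healthy mouse knees have no known twofold side difference either. We would also need this error to coincide with a separate one on the floor.

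So she should conclude that the injury produced a stiffer knee and reduced loading of that limb at six weeks. The colleague's asymmetry is possible in principle but far too small to explain these results. We would describe the stiffness as belonging to the whole joint with its muscles, and the loading as relative to the opposite limb, reflecting pain, restricted movement or both. She does not need to repeat the experiment with sides swapped to draw that conclusion.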